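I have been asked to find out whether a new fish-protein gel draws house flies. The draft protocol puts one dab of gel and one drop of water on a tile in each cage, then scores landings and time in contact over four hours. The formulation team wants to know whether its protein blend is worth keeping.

What would these flies do at a dab containing no food? Fruit flies can visit and linger at plain agar far more than at water, so beating water might say little about protein. I don't know whether house flies behave similarly, and I should check.

I'll pair the gel with an equal volume of plain agar that lasts all four hours, randomising sides. Separate cages will get agar against water. I'll compare within cages. If agar beats water and the gel doesn't beat agar, I can't yet credit the blend with attraction.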